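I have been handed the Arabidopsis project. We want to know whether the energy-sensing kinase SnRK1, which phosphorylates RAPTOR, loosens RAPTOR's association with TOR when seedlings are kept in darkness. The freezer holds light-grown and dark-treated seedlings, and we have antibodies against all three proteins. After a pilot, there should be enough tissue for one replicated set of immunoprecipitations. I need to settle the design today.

My first thought is to precipitate RAPTOR and blot for TOR. But how much RAPTOR is with the kinase at any moment? If a fraction f is bound, and a proportion d of that loses TOR, my signal drops by about f × d. With one complex in a hundred bound and half of those coming apart, I would be chasing half a percent. No blot of mine could show that.

So SnRK1 goes on the beads. Among the complexes it carries, the same event would halve the TOR/RAPTOR ratio.

1. I will use an antibody against total SnRK1, so that capture does not depend on activation.
2. In the pilot, I will check that RAPTOR stays attached in my detergent, with phosphatase inhibitors present. Dividing the fraction of input RAPTOR recovered by the fraction of SnRK1 recovered estimates f, though washing losses will make it low.
3. I will scale up, probably to milligrams of protein, keeping an IgG control and inputs for both conditions.
4. I will blot for all three proteins, exposing the faint eluates separately. Bands must exceed IgG, and inputs must be steady.
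5. I will calculate TOR/RAPTOR and RAPTOR/SnRK1. If darkness lowers the first while the second holds, composition has changed. If both subunits fall together, the kinase is just holding less complex.

Spare tissue can go to a RAPTOR pulldown, to see whether the change extends to the bulk. Later, plants lacking RAPTOR could show whether TOR arrives through it, and inhibiting the kinase would test causation.

This approach rests mostly on one laboratory's semiquantitative Akt blots, so my pilot matters. SnRK1 may let go too quickly to recover anything. Even a clear drop could mean that it prefers RAPTOR already free of TOR, and would not tell me how much that pool matters for growth.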